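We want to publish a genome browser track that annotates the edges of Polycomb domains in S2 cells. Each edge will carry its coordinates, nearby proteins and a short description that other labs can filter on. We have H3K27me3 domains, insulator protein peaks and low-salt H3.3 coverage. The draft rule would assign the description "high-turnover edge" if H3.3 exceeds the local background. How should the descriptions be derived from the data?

Begin with what produces the coverage. In the simplest bookkeeping, H3.3 arrives at a position at rate d and is removed with rate constant k. Its amount A follows dA/dt = d − kA, so at steady state A = d/k. Doubling both d and k doubles the traffic and leaves A unchanged. Halving k alone doubles A even though removal is slower. Coverage reflects A, weighted by recovery in the low-salt extract, and so cannot determine k.

Metabolic labeling, as in CATCH-IT, instead reports newly made histones incorporated during a pulse. H3.3 can stand in for it only where the two agree. In S2 cells, their averages rise together at GAGA factor sites. At dCTCF-bound H3K27me3 edges and several other classes, H3.3 peaks just on the active side while labeling falls below its surroundings. The draft rule would advertise high turnover at those labeling dips.

A labeled histone must also sit in a nucleosome to be counted. These positions are nucleosome-depleted, which could reduce the signal, so a dip does not establish slow turnover per nucleosome. That is why density belongs beside labeling.

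The annotation procedure follows from this.

1. Describe an edge that passes the draft rule as "H3.3-enriched." This is the key change, since users will filter on your words.

2. Assign each edge a class from the proteins bound within 1 kb, because pooling can bury opposite behaviors.

3. Add companion tracks for S2 labeling and nucleosome density.

4. Orient the edges alike, and average all three signals over each class and its flanks.

5. Where H3.3 rises without labeling, note in the class description that H3.3 should not be read as turnover.

The mismatch is known from averages and isn't established for individual edges. Put statements about labeling on the class description page, and release the individual entries with coordinates, bound proteins and H3.3 enrichment.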